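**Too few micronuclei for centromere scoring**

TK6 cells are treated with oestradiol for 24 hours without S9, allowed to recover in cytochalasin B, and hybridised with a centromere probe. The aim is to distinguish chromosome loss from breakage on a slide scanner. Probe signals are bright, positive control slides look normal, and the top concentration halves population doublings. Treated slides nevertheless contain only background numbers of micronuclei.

**Likely cause:** Treatment may have ended too early. Oestradiol can need more than a day to induce micronuclei, even at cytotoxic concentrations. Recovery supplies no further exposure, and scanning extra fields may merely sample more background.

**Remedy:** Prepare fresh cultures and time-matched controls with 48 hours of treatment. Remove the compound, incubate for 23 hours with cytochalasin B (4.5 µg/mL), and then fix and hybridise. Withhold any negative verdict until these slides are scored.

**Check:** This timing is not an established optimum, so run the shorter schedules beside it.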